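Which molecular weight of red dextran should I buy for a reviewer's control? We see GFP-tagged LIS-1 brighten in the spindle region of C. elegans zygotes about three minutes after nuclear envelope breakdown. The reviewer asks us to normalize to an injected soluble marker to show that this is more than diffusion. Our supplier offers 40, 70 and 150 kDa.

**Best answer:** Dextran accumulates in the zygote's spindle region by itself, with similar timing across sizes, so dividing by any of those could wipe out real LIS-1 enrichment. Buy nonreactive, red-labeled polyethylene glycol (PEG), large enough to stay outside intact pronuclei. PEG appears to enter without concentrating. The evidence is limited, so first confirm that, injected alone, it levels off near cytoplasmic brightness. Normalize each channel's spindle signal to its whole-embryo mean before pronuclear growth, then divide LIS-1 by PEG after the tracer plateaus. Values above one indicate more than passive entry.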